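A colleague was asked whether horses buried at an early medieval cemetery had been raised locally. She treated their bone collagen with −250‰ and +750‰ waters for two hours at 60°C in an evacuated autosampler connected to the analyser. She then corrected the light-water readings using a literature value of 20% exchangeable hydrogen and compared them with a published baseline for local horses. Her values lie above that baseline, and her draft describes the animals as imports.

Recalculate every horse with its own measured exchangeable fraction before saying anything about origin. The heavy-water readings already supply what is needed. Take f = (δheavy − δlight) / (1000α), with a stated fractionation factor α. The corrected value is then (δlight − f × δex) / (1 − f), where δex = 750α − 1000 for the light water.

This online procedure usually exchanges only about 6% of collagen hydrogen, so her pairs probably differ by around 60‰. Her 20% would require about 200‰. That figure belongs mostly to offline techniques, where re-adsorbed water may raise it, and trimming it for mild conditions would still leave a guess. For collagen near 0‰, applying 20% in place of 6% adds about 44‰, enough to make a local horse look foreign.

Reports from different laboratories are mixed, so she should check the pair differences instead of simply substituting 6%. She should also establish how the baseline samples were equilibrated and whether their fraction was measured. Only an offset that survives both checks can support importation.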